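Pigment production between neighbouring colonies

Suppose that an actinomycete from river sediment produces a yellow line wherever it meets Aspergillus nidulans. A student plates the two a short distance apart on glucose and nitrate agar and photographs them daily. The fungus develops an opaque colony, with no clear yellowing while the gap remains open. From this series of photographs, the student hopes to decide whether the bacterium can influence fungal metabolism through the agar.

Such photographs record the outcome of two processes: the bacterium releases compounds, and the fungus builds the biomass that receives them. When the whole plate supplies food, even as minimal medium, the mycelium becomes dense and may barely colour. The likely explanation is a low dose per cell. A fair test therefore keeps the fungus sparse by restricting food to two small plugs.

Prepare agar containing, per litre, 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄. Add no carbon or nitrogen. Punch two 15 mm wells opposite each other, trying several separations. The fungal well receives Aspergillus minimal agar with 1% glucose, 10 mM nitrate and any necessary supplements. The bacterial well receives M79 agar at pH 7.2, made with 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre.

Inoculate the respective plugs with 1 µL of fungal spores at 5 × 10⁶/mL and 1 µL of bacterial spores at 5 × 10⁸/mL. Incubate for roughly a week at 30°C. Induction appears as yellowing of the thin outgrowth on the bacterial side only. A plate bearing the fungus alone reveals whether starvation causes colour. Faint responses call for still sparser growth.

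Because buried hyphae can bridge a gap, confirm the result with the bacterium sealed in dialysis tubing, expecting a weaker response. Then divide the agar across both colonies into 1 cm squares. Extract each with 3 mL of acetonitrile, acetic acid and water (79:1:20), and compare absorbance at 400 nm with LC-MS measurements of orsellinic and lecanoric acid.

Support for this design is qualitative and limited to one pairing, and nutrients may also affect pigment directly. With a new isolate, compare both plate types side by side. Neither establishes that signalling occurs at a distance in sediment.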